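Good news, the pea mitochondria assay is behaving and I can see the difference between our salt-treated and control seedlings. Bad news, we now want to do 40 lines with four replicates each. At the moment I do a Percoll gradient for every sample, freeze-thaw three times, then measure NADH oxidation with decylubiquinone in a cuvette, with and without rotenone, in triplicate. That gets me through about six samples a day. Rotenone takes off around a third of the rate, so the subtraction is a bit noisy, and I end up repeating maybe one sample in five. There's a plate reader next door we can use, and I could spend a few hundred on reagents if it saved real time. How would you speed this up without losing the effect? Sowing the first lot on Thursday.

I'd drop the Percoll, move to plates and spend the money on deamino-NADH. Complex I oxidizes it while the alternative dehydrogenases barely do, which removes most of your noisy background.

- Before Thursday, split a few salt and control homogenates between the old and new methods and check that the effect size holds. If your effect lies in the rotenone-insensitive rate, keep NADH wells too.
- Make crude mitochondria in batches of 8 to 12, spinning at 3,000 g for 5 minutes, then 15,000 g for 15 minutes, with one wash. Freeze aliquots at −80 °C and give all the same three thaws.
- Use 200 µL wells with 150 µM deamino-NADH, 100 µM decylubiquinone, your usual buffer and initially 5 to 20 µg protein. Read A340 for five minutes in duplicate, with and without rotenone. About 25 mg should cover 160 samples.
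- Normalize to a mitochondrial marker such as fumarase, checking that salt doesn't change it, since chloroplast protein distorts crude activity per mg.

Expect around 24 preps a day, so seven days plus two of assays, doubled if each line needs both treatments. If green material swamps the signal, use roots if they show the effect, or a short Percoll cushion.

Stagger Thursday's sowing into daily harvest batches, keeping each line's salt and control plants together and including a reference line in every batch.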